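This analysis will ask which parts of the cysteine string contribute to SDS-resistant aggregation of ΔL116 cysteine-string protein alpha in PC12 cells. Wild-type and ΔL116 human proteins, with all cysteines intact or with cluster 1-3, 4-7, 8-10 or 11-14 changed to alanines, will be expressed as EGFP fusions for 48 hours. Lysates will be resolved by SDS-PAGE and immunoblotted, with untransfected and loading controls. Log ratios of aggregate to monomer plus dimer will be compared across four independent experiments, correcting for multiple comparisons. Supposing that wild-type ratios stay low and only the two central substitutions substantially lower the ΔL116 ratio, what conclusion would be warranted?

SDS and heat dissociate most protein complexes, so EGFP signal migrating above the dimer reports unusually stable aggregates. Dividing it by monomer plus dimer in the same lane largely allows for differences in expression. EGFP is bulky and could conceivably promote aggregation itself, but every construct carries it. Low wild-type ratios would show that the tag is insufficient to do so, and the two outer substitutions would show that tagged protein can lose several cysteines and still aggregate. The tag is therefore an unlikely explanation for a pattern that depends on both the deletion and the position of the substitution.

If the reductions hold across the four experiments after correction, we will conclude that cysteines 4-7 and 8-10 are each needed for efficient SDS-resistant aggregation of ΔL116 in PC12 cells, whereas clusters 1-3 and 11-14 are individually largely dispensable. This would fit a role for palmitoylation of the central string, although the blots map the residues required without measuring their modification.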